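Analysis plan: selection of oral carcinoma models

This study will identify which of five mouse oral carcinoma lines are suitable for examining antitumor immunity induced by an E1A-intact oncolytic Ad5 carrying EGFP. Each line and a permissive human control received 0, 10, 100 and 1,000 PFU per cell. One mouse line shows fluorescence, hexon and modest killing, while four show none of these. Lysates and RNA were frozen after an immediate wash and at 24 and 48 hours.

Eligibility will rest on newly expressed E1A. Selection by fluorescence, hexon or killing could exclude useful models, because an infection that halts after early expression can still accompany a strong treatment response.

We will blot the stored lysates, comparing both time points with mock and immediately washed samples. Equivocal bands will be resolved by RT-qPCR with no-reverse-transcriptase controls. Viral DNA will not qualify a line, since it may come from surface-bound particles. Exclusion requires undetectable E1A at 1,000 PFU per cell together with a positive human control.

Eligible lines will be stained for MHC I and CD80 at about 100 PFU per cell while E1A is detectable. Analysis will include all live cells, without an EGFP gate. We will report treated divided by mock background-subtracted median fluorescence across three independent experiments.

Because support for this approach comes from a single line and backbone, efficacy will be confirmed in immunocompetent mice given vehicle, live virus, UV-inactivated virus or unarmed vector. CD8 depletion will test immune dependence. Conclusions about oncolysis will be restricted to lines that are killed.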